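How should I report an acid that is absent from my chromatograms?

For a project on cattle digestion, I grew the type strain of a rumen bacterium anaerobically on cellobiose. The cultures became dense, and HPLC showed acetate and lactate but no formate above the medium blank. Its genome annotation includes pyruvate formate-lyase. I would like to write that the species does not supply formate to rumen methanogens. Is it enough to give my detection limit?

That sentence could turn one strain's defect into a trait of the whole species and erase a real feeding link. You would make exactly that error with Gardnerella vaginalis: type strain ATCC 14018 carries a premature stop in pyruvate formate-lyase and lacks detectable formate output, whereas UPII 315-A and other Gardnerella secrete it.

Neither dense growth nor an annotation proves that your pathway functions. Translate your strain's genes for the lyase and its activating enzyme, and line them up against those from other members of the species. Look for early termination, shifted frames and deletions.

Then obtain a correctly identified isolate with complete copies and culture it alongside yours, in triplicate, without oxygen for roughly 48 hours. Subtract the blank from each. If formate stays low, add pyruvate at around 10 and 100 mM while monitoring growth. If it appears, a sharp drop with 1 mM sodium hypophosphite points to the lyase. These doses may need adjusting for rumen organisms.

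Use a verified producer, if you find one, for methanogen experiments. Until then, restrict your claim to this strain in this medium.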